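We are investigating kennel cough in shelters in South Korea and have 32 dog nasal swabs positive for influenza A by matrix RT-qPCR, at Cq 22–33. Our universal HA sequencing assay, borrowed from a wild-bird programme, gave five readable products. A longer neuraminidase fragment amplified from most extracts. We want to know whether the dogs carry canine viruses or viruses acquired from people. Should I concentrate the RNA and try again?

Check primer fit before spending more RNA. The longer neuraminidase product argues against degradation or too little template. HA primers validated in birds can miss mammalian lineages even in strong samples, and your five successes may represent only the viruses that fit best.

1. Gather recent regional HA sequences for every plausible lineage, including canine H3, human seasonal H3 and pandemic H1. Align each separately and inspect your current primer sites, especially the 3′ ends.
2. If the fit is poor, design one pair per lineage around the cleavage site, with products of 180–230 bases. Allow only a few degenerate positions, since stretching one pair over everything would recreate the compromise.
3. Mix the pairs in a one-step RT-PCR, starting at 0.2 µM per primer, with 45 cycles and annealing at 55°C.
4. Gel-purify the products, sequence them and compare them with lineage references.

This approach rests on limited experience with European pigs, so its yields cannot be assumed for dogs. Test reference RNA from each lineage and several strong failures first. Swabs above Cq 30 may remain difficult.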